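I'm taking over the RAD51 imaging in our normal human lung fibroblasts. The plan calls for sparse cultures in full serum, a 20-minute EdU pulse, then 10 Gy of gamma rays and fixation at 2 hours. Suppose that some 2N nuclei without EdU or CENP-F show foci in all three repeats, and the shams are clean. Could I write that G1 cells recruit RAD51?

I'd be using what a cell is now as evidence of what it was. But identity can change while an injury persists, so the group where I find the injury needn't be the group that sustained it.

These cultures are dividing. A cell already past replication would miss the EdU, take its dose in G2 or mitosis, and might split before fixation. That probably creates false G1 responders, and I can't count on the checkpoint to stop it. Clean shams and consistent repeats would look the same either way.

So I could write only "in G1 at fixation", and even for that I should keep EdU present until fixation, to exclude cells that have just entered S. To say more, I need parallel sham and irradiated cultures with mitosis blocked by 50 ng/mL nocodazole, from an hour before exposure until fixation, alongside vehicle controls. I'll exclude mitotic and 4N cells and make sure that S/G2 foci still appear. Loss of the induced signal would point to inheritance, persistence to recruitment in G1, and a partial fall to both.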